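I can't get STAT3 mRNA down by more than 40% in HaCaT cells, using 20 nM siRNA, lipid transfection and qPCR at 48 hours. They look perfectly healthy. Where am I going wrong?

My best bet is delivery. HaCaT cells form tight islands that take up lipid complexes poorly, especially when dense, so 40% could mean good knockdown in only half the cells.

- To improve delivery, reverse transfect a well-dispersed suspension from a subconfluent flask, aiming for 30 to 50% confluence after attachment. Use an siRNA reagent such as RNAiMAX, trying 1, 1.5 and 2 µl per well of a 24-well plate with 20 nM siRNA. Make the complexes in serum-free medium and leave them on overnight.
- The siRNA itself may be weak. Try two or three independent sequences or a validated pool against human STAT3, and use a fresh aliquot. Going to 50 nM is worth one test, but higher doses mostly add off-target effects.
- The qPCR may underestimate knockdown. Cleaved RNA fragments can persist, so try an amplicon spanning or near the target site. Include a no-RT control, and check that your reference gene is stable.
- You may be missing the lowest point, since dividing cells dilute the siRNA. This is less likely at 48 hours, but adding a 24-hour harvest will tell you.

The quickest way to separate these is one plate comparing your siRNA, a non-targeting control and a validated positive control, such as siRNA against PPIB or GAPDH, across the three lipid doses. Normalise to a different gene from the one you silence. If the positive control also stalls near 40%, delivery is the problem. If it reaches 80% or more, change the STAT3 siRNA or amplicon. Fluorescent siRNA is less informative, because material trapped in endosomes still glows.

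If lipid delivery stays poor, switch to nucleofection, or to lentiviral shRNA with selection for longer experiments. Once the mRNA falls, confirm by blotting for total STAT3 at about 72 hours. Keep confluence matched between conditions, because cell density itself alters STAT3 activation.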